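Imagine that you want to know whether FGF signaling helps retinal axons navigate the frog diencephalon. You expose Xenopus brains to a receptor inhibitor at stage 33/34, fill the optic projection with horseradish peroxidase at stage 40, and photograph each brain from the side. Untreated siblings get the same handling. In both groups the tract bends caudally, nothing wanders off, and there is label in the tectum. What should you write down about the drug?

In a filled tract, direction and arrival tell you only about the axons that made it. Many others can be sitting at the bend, hidden inside the bundle. So before you write "no effect," ask whether the tract gets thinner.

Blind the photographs and find the mid-diencephalic turn from control landmarks. Measure straight across the tract there. Then measure its widest part beyond the turn, using boundaries you settled on in pilot controls. Divide the second number by the first. Do this for every good fill, including brains with label in the tectum. If nothing passes the turn, the score is zero. If nothing reaches it, count that brain separately.

Expect controls near one. A substantial stall might halve that, although this would not mean that half the axons stopped. Look for endings at the bend, and make sure it hasn't simply broadened, because experience with this ratio is limited to this one turn.

Finally, your bath reached the brain as well as the axons. Electroporate a dominant-negative receptor into the brain, sparing the eye. Similar narrowing would point to the tissue supplying the cues.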